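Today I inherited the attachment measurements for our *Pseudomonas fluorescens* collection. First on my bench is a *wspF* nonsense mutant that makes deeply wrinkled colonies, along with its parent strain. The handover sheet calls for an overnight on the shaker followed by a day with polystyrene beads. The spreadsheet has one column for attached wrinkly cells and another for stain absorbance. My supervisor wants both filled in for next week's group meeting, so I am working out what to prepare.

Can I put the whole plate count in that first column? Only if the culture stays wrinkly. Two days sounds brief, but it spans many generations, and a suppressor that stops paying for excess matrix could spread quickly. Nor can I trust the bead to purify things, since smooth cells may attach alongside wrinkly ones. I should allow for something like a third being smooth, which would make the total 1.5 times the wrinkly count. That expectation has narrow support and the cause is unconfirmed, so I need my own measurements.

Above all, then, I will score colony types going in and coming out.

I will pick four separate wrinkly colonies and grow each just once in broth. Pipetting around the clumps could enrich smooth cells, so I will sonicate first, beginning with 10 seconds at 30% amplitude and checking dispersal and survival. Each inoculum gets plated, then diluted 1:100 into a two-bead tube for 24 hours of shaking at 28°C.

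One bead will be vortexed in 1 mL, and I will spread 0.1 mL per dilution. Plating the parent that same day gives me a smooth reference. For each type, colonies × dilution factor × 1 / 0.1 gives colony-forming units (CFU) per bead. I must look for leftover clumps, which would undercount wrinkly cells.

The other bead gets 15 minutes in 0.1% crystal violet, three washes, elution in 95% ethanol and a reading at 590 nm. Absorbance could rise while CFU fall, and both belong to the mixed population.

The spreadsheet now needs total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for each inoculum and bead. A high starting fraction would point to the overnight, while a later rise would point to the bead tube.

I will restreak smooth colonies to test their stability. Should anyone suspect contamination by the parent, finding the original *wspF* mutation in them would rule it out. At the meeting, I will explain that these counts cannot show how a pure wrinkly population would perform.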